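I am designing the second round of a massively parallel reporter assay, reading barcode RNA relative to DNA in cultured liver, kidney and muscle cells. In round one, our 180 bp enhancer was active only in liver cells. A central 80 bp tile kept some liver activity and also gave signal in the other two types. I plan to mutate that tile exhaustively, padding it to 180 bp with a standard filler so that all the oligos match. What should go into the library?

Your padding turns a flank deletion into a flank substitution. The two create different spacing and junctions, and a tile that works alone can be silent between replacement flanks. You could end up with a whole library of mutations in an inactive parent. The tile's weaker, broader activity is a particular reason to check before ordering.

1. Choose as your reference the shortest native fragment that remains liver-specific, currently the 180 bp element. Keep sequence beyond any conserved block, because alignments can miss functional edges.

2. Pilot the flank changes first, since this matters most. Delete the left flank, the right flank and both. Make the same three changes by substitution at constant length, including your exact padded design. Clone the deletions without filler.

3. Measure each construct against the reference separately in all three cell types, with a promoter-only baseline. Include the bare tile in reverse orientation. A weaker or broader fragment cannot stand in for the enhancer.

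4. If deletion and substitution disagree, add a second, unrelated filler and native truncations of intermediate length. Activity need not decline steadily with length. An accidental repressor site becomes less likely if separate, nonoverlapping substitutions each cause silence.

5. Confirm silence with several barcodes and independent transfections, alongside the intact reference. Require adequate DNA counts, so that a missing construct is not scored as inactive.

6. In the main library, include each half of the tile and block mutations across it. Look for increases as well as losses, because one part may activate broadly while another restrains it.

7. Put the core mutations into the native reference too, and report necessity or sufficiency only for the backgrounds measured.

Evidence for this kind of disagreement is limited, and its frequency is unknown. Your pilot will show whether it affects this reporter, while claims about the endogenous locus would require editing it.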